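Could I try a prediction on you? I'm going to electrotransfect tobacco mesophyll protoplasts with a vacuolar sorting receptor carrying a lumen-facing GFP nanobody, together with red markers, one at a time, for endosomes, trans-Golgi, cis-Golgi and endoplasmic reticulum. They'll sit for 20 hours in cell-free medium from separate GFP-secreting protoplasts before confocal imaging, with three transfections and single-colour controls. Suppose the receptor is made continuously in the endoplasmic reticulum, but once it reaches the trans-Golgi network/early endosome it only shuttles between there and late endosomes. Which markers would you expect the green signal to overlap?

It helps to follow one GFP molecule. It is taken up from the medium and delivered to the trans-Golgi network/early endosome, where it meets receptors and binds their nanobody. That binding is tight and should survive the mildly acidic lumen, so the GFP then travels with its receptor. Unbound GFP continues to the vacuole, where it is diluted, dimmed and degraded. Meanwhile, new receptors in the endoplasmic reticulum and Golgi stay dark, because these cells make no GFP themselves.

Could free GFP travel backwards and label those new receptors? Enough would have to arrive to produce visible signal, yet it has no retrieval signal and must first pass a compartment full of binding sites. Even over 20 hours, I would expect that route to be negligible. Using cell-free medium also prevents GFP-producing protoplasts from being mistaken for labelled recipients.

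The other risk is optical. The trans-Golgi network often sits close to a Golgi stack, so some green puncta will touch or partly overlap the trans-Golgi marker. That should give offset spots with modest overlap, which line profiles can distinguish from consistent coincidence.

Under your assumption, I'd expect green to overlap the endosomal markers, both trans-Golgi network/early endosome and late endosome, in proportions reflecting the receptor's residence time in each. It should show no meaningful overlap with the trans-Golgi, cis-Golgi or endoplasmic reticulum markers, despite continuous passage of unlabelled receptor through those compartments.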